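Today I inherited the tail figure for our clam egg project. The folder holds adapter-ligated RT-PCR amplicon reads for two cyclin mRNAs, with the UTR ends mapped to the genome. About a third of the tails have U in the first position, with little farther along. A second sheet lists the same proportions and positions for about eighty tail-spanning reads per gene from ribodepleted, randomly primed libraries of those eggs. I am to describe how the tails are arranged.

Could the preparation have produced this U? I would have to ask that if amplicons were my only evidence, since they can inflate uridine right after the UTR. But the second sheet comes from libraries made without adapter-anchored, gene-specific PCR, and it matches in both place and amount, with enough reads to exclude a few percent. I need no further experiment. I will plot U counts over tails reaching each position, list the counts for both preparations, and inspect single reads for U followed by A before describing that arrangement as real.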